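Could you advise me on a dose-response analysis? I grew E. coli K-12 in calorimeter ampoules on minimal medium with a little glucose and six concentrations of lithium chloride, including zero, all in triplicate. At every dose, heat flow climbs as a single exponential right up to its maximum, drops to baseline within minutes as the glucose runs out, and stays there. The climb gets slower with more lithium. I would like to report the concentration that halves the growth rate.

The standard analysis fits the early exponential rise, and its weakness is that it can overlook part of an inhibitor's effect. That happens when a later metabolic phase is more sensitive, or when maximal rate and apparent nutrient affinity shift in ways that cancel. Shoulders, extra peaks or rounded tops would call for plotting heat flow against cumulative heat and fitting both parameters in each phase.

Your cultures, however, stay exponential until the glucose is gone, at every dose. There is no later phase, and growth is effectively nutrient-saturated throughout, so the early rate already is the maximal rate. Go ahead with the standard analysis.

1. Subtract the baseline and discard the thermal equilibration period.
2. Regress the natural logarithm of heat flow on time over the rise. The slope is the growth rate.
3. Divide each slope by the mean lithium-free slope.
4. Fit these ratios against concentration and read off where they reach 0.5, provided your doses bracket it.

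Report this as the IC50 for exponential growth rate in your medium, with its confidence interval.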